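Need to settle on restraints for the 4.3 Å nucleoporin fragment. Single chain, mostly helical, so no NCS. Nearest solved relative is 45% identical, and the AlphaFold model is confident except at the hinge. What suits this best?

I'd use the AlphaFold model as the reference, with the hinge left out of the restraints. It has your exact sequence, so it should guide the register and side chains better than a 45% relative.

Remove residues with pLDDT below about 70, split the model at the hinge and fit each domain as a rigid body. Generate ProSMART restraints from the separate domains so that the predicted angle isn't imposed. Then run 40 cycles in REFMAC with those restraints, followed by 20 with jelly body (sigma 0.01) in their place. The first run pulls the model towards the reference, and the second relaxes it into the data. Use tightly restrained B factors and one TLS group per domain, and omit riding hydrogens (MAKE HYDROGEN NO), which tend to raise Rfree slightly in REFMAC at this resolution. Keep automatic weighting unless geometry clearly suffers. Add helical hydrogen-bond restraints at the hinge only where the density is clearly helical.

In Phenix, the equivalent is reference-model torsion restraints plus secondary-structure restraints and grouped B factors, which is worth trying if REFMAC's Bs become erratic. The relative is the better reference where it has a high-resolution structure and fits your density better than the prediction. If helices need to move substantially, ISOLDE with adaptive distance restraints is a good way to get them there.

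Compare runs using the same free set, and judge by the maps and geometry too, since Rfree is noisy with so few reflections. The two-run order is less certain with a predicted reference than with a close homologue, so if the second run degrades the model, keep the ProSMART restraints on through the final cycle.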